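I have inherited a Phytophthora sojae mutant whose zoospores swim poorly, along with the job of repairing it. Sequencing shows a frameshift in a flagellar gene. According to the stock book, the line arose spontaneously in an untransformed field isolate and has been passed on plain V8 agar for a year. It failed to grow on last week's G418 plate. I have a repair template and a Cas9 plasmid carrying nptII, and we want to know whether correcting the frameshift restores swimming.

My first question is whether anything in this line could survive G418 without taking up my plasmid. That becomes a concern when a mutant was originally made with nptII. Resistance can fade on plain medium while some expression remains, and the next transformation then fills with false positives. Such a line is usable only once both growth on the drug and nptII transcript are gone, even if the DNA stays.

This mutant, however, arose spontaneously in an untransformed isolate. It never received nptII, so its sensitivity is simply that of its parent, and the year on plain agar is irrelevant to selection. I have no reason to passage it further or look for marker transcript. I will treat this as an ordinary first transformation.

1. I will check that the repair template has synonymous changes at my guide site, so that Cas9 cannot cut the corrected allele.
2. I will prepare protoplasts, introduce the template and the Cas9 plasmid, regenerate them, and select on 50 μg/ml G418.
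3. As always, I will carry some protoplasts through without plasmid and plate them with and without drug. They should regenerate well on plain medium and give nothing on G418.
4. If those controls behave, I will purify resistant colonies through single zoospores and sequence the locus, since resistance alone does not show repair.
5. I will compare the gene's transcript with the parent's at the stage when it is normally expressed. Only then will I score swimming in the parent, the mutant and the repaired lines together.

The first batch will tell me how far to scale up. I will divide the number of lines I want by the product of the fraction correctly edited and the fraction of those expressing the gene. I can start cultures for protoplasts today.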